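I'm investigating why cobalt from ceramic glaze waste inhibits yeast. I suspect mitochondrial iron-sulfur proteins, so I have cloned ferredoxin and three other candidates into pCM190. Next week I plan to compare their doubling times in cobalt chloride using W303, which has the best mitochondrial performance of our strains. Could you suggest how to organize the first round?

Pilot ferredoxin against empty vector in both BY4741 and W303, using cobalt doses that slow growth without stopping it. Strong mitochondria may conceal any benefit. With copper, extra ferredoxin protects BY4741, whose respiratory regulator Hap1 is defective, but not W303 or HAP1-repaired cells. Cobalt could behave differently, which your pilot will check.

Screen in whichever host shows protection. Keep its antioxidant genes, because deleting them can abolish or reverse the effect. If you stay with W303, test partially disabled alleles for sensitivity at a dose the parent barely feels.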